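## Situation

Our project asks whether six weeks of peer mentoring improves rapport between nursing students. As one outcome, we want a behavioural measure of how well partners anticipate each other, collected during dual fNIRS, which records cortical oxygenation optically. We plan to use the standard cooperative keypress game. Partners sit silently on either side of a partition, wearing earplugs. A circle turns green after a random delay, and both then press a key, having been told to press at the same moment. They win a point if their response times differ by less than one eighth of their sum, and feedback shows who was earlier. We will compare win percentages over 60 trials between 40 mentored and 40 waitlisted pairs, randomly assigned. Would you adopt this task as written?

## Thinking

A higher win rate is meant to show better mutual anticipation, so the first test is how two people would score if they ignored each other entirely. Both see the same green circle. If each simply reacts in about 300 ms, the allowed difference is 600 divided by eight, or 75 ms. With an illustrative standard deviation of 40 ms per person, their difference has a standard deviation near 57 ms, and they win about 80 percent of trials with no anticipation at all. Experimental findings are mixed on whether fast reaction alone succeeds this well in actual pairs.

Wins therefore reward similar, steady reaction times. The rule also loosens as responses slow, so partners averaging 500 ms receive a 125 ms window, which helps unless their variability grows in proportion. Mentored pairs could score higher merely by being more attentive or less hurried. Equally, a real gain in anticipation could go unseen because reacting to the cue already works so well.

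Other explanations are less troubling. The partition, silence and earplugs largely exclude signalling, and random assignment balances initial reaction speed on average. Randomization cannot, however, show whether mentoring changed anticipation or effort. The fNIRS recording would not settle that either, since a shared cue and nearly simultaneous movements can produce coherent signals in independent brains.

The feedback does allow real adjustment to a partner, but win percentage mixes this with everything else. Rescoring artificial pairings would estimate how much success needs no interaction, yet would not make the task demand anticipation, and little might remain to measure over 60 trials. The weakness follows from the scoring rule with high confidence, although the exact win rate is uncertain.

The task should not be adopted as written. It should be replaced with a version in which the partner is the necessary source of timing, such as joint tapping in which each hears the other's taps and they take turns leading tempo changes. The outcome should be how well the follower predicts the leader's next interval beyond copying the last, compared with the same follower's performance against a recording of a stranger.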